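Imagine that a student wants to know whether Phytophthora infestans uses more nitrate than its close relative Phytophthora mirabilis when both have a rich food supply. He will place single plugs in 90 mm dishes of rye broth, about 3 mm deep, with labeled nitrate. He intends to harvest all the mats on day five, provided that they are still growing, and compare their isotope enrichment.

**1. Why might his design give a misleading answer?**

Both species take up about half the free amino acids by 20% coverage and nearly all by 80%, and both incorporate much more nitrate in older, depleted cultures. By day five, the faster Ph. infestans may have depleted its broth further, creating an apparent species difference.

**2. Does requiring continued growth protect him?**

No. Biomass increases even after the free amino acids run out. Internal reserves or broth proteins might sustain it, but neither has been confirmed as the source, and a broth amino acid assay cannot decide between them.

**3. What should he do instead?**

He should pilot harvests at about 40 mm across, or 20% coverage, expecting two days for Ph. infestans and three for Ph. mirabilis. He should then clear each dish's broth of protein with sulfosalicylic acid and measure free amino acids by analyzer against uninoculated broth. This verifies conditions, although better results than with size alone are unproven. As a starting rule, he should compare cultures retaining 40–70% and discard those with less.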